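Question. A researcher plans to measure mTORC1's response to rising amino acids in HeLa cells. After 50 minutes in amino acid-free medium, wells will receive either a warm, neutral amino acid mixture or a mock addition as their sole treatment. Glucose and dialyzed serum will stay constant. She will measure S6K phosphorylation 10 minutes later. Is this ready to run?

Model answer. Growth factor differences are no concern, because serum is matched. The subtler issue is whether the means of delivering a stimulus also moves another input, whose contribution would be miscredited. Thus GsMTx-4 exaggerates the role of force-sensitive channels in clotting by also inhibiting an ATP receptor.

For mTORC1, that risk arises when amino acids are raised with cycloheximide. The drug depletes the inhibitory GATOR1 subunit NPRL2, whose tagged, overexpressed form halves in about 15 minutes, possibly adding to activation.

That loss depends on blocking protein replacement, and these cells receive no translation inhibitor. She should proceed as written, lysing at 10 minutes and comparing phospho-T389 over total S6K between refed and mock-treated wells.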